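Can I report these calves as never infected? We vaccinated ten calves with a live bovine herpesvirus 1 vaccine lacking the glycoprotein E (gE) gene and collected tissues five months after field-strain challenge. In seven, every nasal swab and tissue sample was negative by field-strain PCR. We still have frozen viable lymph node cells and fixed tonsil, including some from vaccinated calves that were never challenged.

First look for traces of gE, which only the challenge virus could make. An infection that was controlled months ago can escape PCR yet leave protein or T cell memory. Stimulate node cells with gE peptides absent from the vaccine, measure cytokine-positive T cells, and subtract the medium-only background. Stain tonsil for gE too. Report PCR-negative calves with either reproducible signal as probable controlled or cleared infections, separately from overtly infected and wholly negative calves. This approach rests on limited SIV evidence, so check both assays against your unchallenged vaccinees. Even complete negatives cannot prove "never infected".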